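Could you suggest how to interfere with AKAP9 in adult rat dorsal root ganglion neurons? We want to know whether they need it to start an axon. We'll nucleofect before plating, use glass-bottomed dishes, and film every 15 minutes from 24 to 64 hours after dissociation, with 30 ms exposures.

Light damage is the usual fear, but exposures that brief and widely spaced are routine for these cells.

Think instead about how long your intervention must last. Sustained interference can gradually destroy cells, and their silence then passes for a specific effect. Removing an inhibitory receptor subunit from adult mouse hypothalamic neurons, for example, can eventually kill them, probably through overexcitation, so later obesity may reflect a lesion.

Your obvious tool, the Golgi-displacing AKAP9 fragment, sets a similar trap. Dying neurons grow nothing, so you would overestimate initiation failure.

The fragment suits readouts at 24–36 hours, but costs too much viability for your movie. Nucleofect BFP-marked Cas9 targeting AKAP9 with membrane GFP, using 0.5–1 µg of each. Knockout lowers the protein by 48 hours and blocks initiation through 64. Confirm depletion by staining, check that survival matches a non-targeting control, and score only viable, initially axonless neurons.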